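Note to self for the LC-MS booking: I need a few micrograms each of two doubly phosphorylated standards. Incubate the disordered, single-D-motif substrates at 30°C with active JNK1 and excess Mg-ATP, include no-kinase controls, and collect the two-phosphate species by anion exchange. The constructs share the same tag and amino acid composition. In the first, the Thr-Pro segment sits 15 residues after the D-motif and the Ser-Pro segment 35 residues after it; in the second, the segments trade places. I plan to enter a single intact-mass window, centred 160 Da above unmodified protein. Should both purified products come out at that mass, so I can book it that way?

Swapping the two segments changes the order of the residues but not their total, so with the same tag and composition the unmodified proteins have the same mass. Each phosphate adds 79.97 Da whether it lands on serine or threonine, which puts both doubly phosphorylated products 159.93 Da above that shared value.

Where the swap could matter is in the kinetics. JNK1 docks on the D-motif, and both the distance from that motif and the identity of the acceptor affect how quickly a site is modified, although labs report mixed results on their relative importance. One construct might fill its sites in a different order, or linger longer as the singly phosphorylated form. That would change the proportions in the reaction, but you are collecting the two-phosphate species, so it affects recovery and leaves the product's mass alone. With disordered substrates, excess ATP and a need for only a few micrograms, there is plenty of room for unequal yields.

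The most plausible way to have clean no-kinase controls and still collect something unintended is for a phosphate to land on another serine or threonine. JNK1's preference for a following proline makes that less likely, and a molecule with two phosphates in different places would still weigh the same. One with three would be 80 Da heavier and would normally elute later from the anion exchanger. Intact mass will not establish site positions or tell your two standards apart, but neither is needed to set the window.

Tag processing, such as loss of the initiator methionine, should be alike in both constructs and is already part of the unmodified mass you are measuring from. Salt from the column is routinely removed during the LC step, and phosphoserine and phosphothreonine normally survive intact-protein electrospray well. None of this gives a reason to expect the two products in different places.

Yes, both should come out at the same mass, so book the single window centred 160 Da above the unmodified protein.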